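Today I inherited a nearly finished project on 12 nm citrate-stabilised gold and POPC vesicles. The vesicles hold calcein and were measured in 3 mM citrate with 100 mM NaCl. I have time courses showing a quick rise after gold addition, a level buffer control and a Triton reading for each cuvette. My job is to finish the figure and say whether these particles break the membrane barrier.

Every cuvette that received gold also contained 100 mM NaCl. It was there to balance the calcein, but it could decide the answer. Citrate gold can make these membranes leak in saline while merely binding and bending them in low salt. The control would be level either way, since salt alone releases essentially nothing. What I am missing is gold without added salt.

I will load fresh vesicles with 50 mM calcein in 3 mM citrate and remove free dye on a size exclusion column run in buffered sucrose. Then I will measure the loading solution's osmolarity and match two media to it, one NaCl and one sucrose, at the same buffer strength and pH. I should not borrow a 500 mM sucrose recipe, which has over twice the osmolarity of our saline.

The central experiment is a time course in each medium, with and without gold, from that single batch at a fixed particle-to-lipid ratio. In case sucrose shields the bilayer, I will also omit both osmolytes, including a gold-free cuvette to account for osmotic leakage.

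Every run ends with Triton. Percentage release is 100 × (F − Fblank)/(FTriton − Fblank), where F is the sample signal, Fblank is the gold-free signal in that medium and FTriton is the lysed signal. Mixing gold with free calcein will reveal any quenching.

A sealed vesicle may still carry particles, so I will assess binding and aggregation in each medium by electron microscopy, light scattering and the plasmon peak.

If dye escapes only in NaCl, the caption will report salt-dependent leakage, which still matters physiologically. If it escapes in both, added salt is not required. Direct evidence for the salt effect is narrow, so I cannot assume the outcome for 12 nm particles. Nor will I claim that ions stiffen the bilayer, since that explanation is unproven and aggregation could contribute.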